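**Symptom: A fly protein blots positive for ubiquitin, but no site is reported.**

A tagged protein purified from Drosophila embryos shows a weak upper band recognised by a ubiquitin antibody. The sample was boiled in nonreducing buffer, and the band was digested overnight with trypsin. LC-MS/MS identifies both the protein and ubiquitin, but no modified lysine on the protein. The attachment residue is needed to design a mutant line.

**Possible cause:** Ubiquitin may be on cysteine, serine or threonine, which a lysine-only search cannot report.

**First action:** Search the existing data for +114.0429 Da on all four residues, requiring accurate precursors and localising fragments. Do not assume that preparation destroyed everything. Abundant thioester and serine ester conjugates can yield identifiable diglycine peptides after boiling and in-gel digestion.

**Check:** Support for this comes from a single purified enzyme, so test your workflow. Charge an E2 and its active-site serine mutant using E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. Process them like the sample, alongside reactions without ATP, avoiding thiol reductants and iodoacetamide. Troubleshoot the preparation unless both sites appear.

**If the fly site stays missing:** Heat and overnight incubation at pH 8 can push a scarce ester below detection even when standards succeed. Repeat with room-temperature SDS denaturation. Consider Arg-C Ultra plus Lys-C at pH 5 and 37 °C for 3 hours, comparing digests on the standards because diglycine recovery is unproven. Nondetection never establishes absence.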